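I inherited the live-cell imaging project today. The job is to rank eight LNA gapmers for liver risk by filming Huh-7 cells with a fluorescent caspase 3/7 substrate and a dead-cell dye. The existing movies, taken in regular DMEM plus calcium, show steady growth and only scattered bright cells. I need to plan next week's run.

Those quiet movies could mislead me, because glucose lets hepatoma cells ride out mitochondrial injury on glycolysis. Making them respire should bring out death and caspase activation from a hepatotoxic gapmer. I'll film a dose series for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Matched glucose wells go alongside, and each medium gets its own oligo-free baseline. Gapmer evidence is limited, so I'll rank nothing unless untreated galactose cells stay healthy and known toxic and tolerated oligos separate.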